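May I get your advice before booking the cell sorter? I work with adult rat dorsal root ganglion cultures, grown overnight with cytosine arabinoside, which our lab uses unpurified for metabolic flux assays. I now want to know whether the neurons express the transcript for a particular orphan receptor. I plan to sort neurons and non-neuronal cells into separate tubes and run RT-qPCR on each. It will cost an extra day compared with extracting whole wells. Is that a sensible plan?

Yes. Purification can be unnecessary when you measure oxygen consumption or acidification in these cultures, since wells depleted of neurons give little of either. You are asking which cells contain a transcript, however, and metabolic rates cannot tell you that. A whole-well extract pools RNA from every cell, including the non-neuronal nine-tenths.

Collect both fractions, check their purity with neuronal and glial markers, and measure the receptor in each, with controls lacking reverse transcriptase. Include a satellite glial marker, as those cells can stay attached to neurons. Go ahead and book the sorter.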